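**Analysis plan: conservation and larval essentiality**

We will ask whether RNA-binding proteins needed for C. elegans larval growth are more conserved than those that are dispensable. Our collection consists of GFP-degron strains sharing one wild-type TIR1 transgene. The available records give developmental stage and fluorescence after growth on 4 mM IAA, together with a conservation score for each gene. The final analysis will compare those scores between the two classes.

Every strain with a negative or weak IAA result will be retested on 4 mM K-NAA before it is classified. The two auxins can yield different phenotypes despite similar GFP clearance, and neither is uniformly stronger. Using the existing records alone could therefore put required proteins in the dispensable class and distort the conservation comparison.

Retests will run each auxin separately at 4 mM beside matched ethanol and plain medium, with the TIR1-only parent on all four. We will stage at least 100 synchronized animals per condition daily through day four, inspect adult gonads, and assess GFP across several tissues after at least two hours.

"Required" will mean reproducible arrest under either compound with healthy controls. "No requirement detected" will mean normal development and verified depletion under both. Other defects will be reported separately, and negatives without verified depletion will be excluded as inconclusive. Influential negatives will be checked with null alleles.

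Because the rate of disagreement between auxins is not established, we will report how many assignments change.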